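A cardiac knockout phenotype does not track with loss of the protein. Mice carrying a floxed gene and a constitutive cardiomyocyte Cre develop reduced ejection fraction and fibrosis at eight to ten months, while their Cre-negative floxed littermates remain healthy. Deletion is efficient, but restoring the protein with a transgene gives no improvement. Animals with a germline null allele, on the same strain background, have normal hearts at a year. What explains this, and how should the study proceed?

The likeliest explanation is toxicity from Cre itself. Sustained, high Cre expression in cardiomyocytes can cause DNA damage, fibrosis and falling ejection fraction, and this is well documented at about this age in the widely used alpha-MHC-Cre line. Cre-negative littermates cannot reveal it. It would also explain both the failed rescue and the healthy germline nulls.

The deciding control is Cre-positive mice with no floxed allele, matched for background, sex, age and Cre dosage. Look for old Cre-only breeders in your colony or a neighbouring one, since echocardiography and picrosirius red staining could give a provisional answer within a couple of weeks. Cre-positive flox/+ animals are a useful stopgap. Meanwhile, breed a cohort of Cre-only, flox-only and conditional knockout mice, keeping Cre hemizygous. Around 10 to 12 per genotype and sex is a reasonable start, adjusted to your existing variance. Image them blind at three, six, eight and ten months, at comparable heart rates.

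If Cre-only mice decline as much as the knockouts, the phenotype cannot be attributed to your gene. If knockouts do worse, the gene may protect against stress, including that caused by Cre, and you should confirm this with an independent deletion method.

If Cre-only hearts stay healthy, consider developmental compensation in the germline null together with an inadequate rescue, and check the transgene's level, isoform and cellular distribution. Alternatively, the recombined allele could make a harmful truncated product. Sequence its transcript and blot with an antibody against a retained region.

For further work, use a titrated dose of AAV9 expressing Cre from a troponin T promoter, or MerCreMer with low-dose tamoxifen and about four weeks of recovery. Both need identically treated Cre controls without floxed alleles, since MerCreMer activation can itself injure the heart. If baseline function proves normal, pressure overload in your existing germline nulls would test for a stress-dependent role without involving Cre.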